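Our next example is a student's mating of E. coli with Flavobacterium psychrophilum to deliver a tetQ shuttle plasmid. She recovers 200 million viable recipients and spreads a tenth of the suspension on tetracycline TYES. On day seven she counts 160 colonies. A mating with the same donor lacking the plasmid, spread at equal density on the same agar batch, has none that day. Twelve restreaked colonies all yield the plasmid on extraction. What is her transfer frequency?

Before dividing, recall when a count like this misleads us. In this species, tetracycline sometimes fails to hold back recipients, and hundreds grow up by the sixth or seventh day without having acquired anything. You recognize that problem because a donor with no plasmid to give produces a similar crop. The remedy then is to move to a gentamicin marker.

Now look at her second mating. It had the same cell density, the same agar and the same seven days, and nothing grew. Her selection is holding, and the extractions show that the colonies she sampled carry the plasmid. She has no reason to rebuild the vector.

So we do the ordinary calculation. Multiply the colonies by the fraction confirmed, which gives 160 times one. Next, multiply the fraction plated by the total viable recipients, which gives 20 million. Divide the first number by the second, and you have 8 × 10⁻⁶ transconjugants per recipient. She can report that figure and carry on with tetracycline.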